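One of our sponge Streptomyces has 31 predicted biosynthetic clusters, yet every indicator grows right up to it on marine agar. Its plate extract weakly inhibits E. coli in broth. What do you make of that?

My best bet is that it makes an antibacterial, but too little under these conditions to give a zone. Extraction concentrates the compound, and broth removes the need to diffuse through agar. The 31 clusters are typical for Streptomyces, and many will be silent or encode siderophores, pigments and other products that aren't antibiotics.

The weak inhibition could also come from residual solvent or medium components, so check that first. Extract uninoculated marine agar identically and run twofold dilutions beside your extract, with a solvent control and DMSO at 1% or less. Include wells without cells, since colour and precipitate distort readings. Add Bacillus subtilis or Staphylococcus aureus, which are often more sensitive than E. coli. If the blank matches your extract, you have no evidence of activity yet.

The other possibility is that the plate assay hides it. Marine agar's salts antagonise some antibiotics, and hydrophobic compounds barely diffuse. Put dried discs of the same extract on marine agar and Mueller-Hinton. A zone only on Mueller-Hinton implicates the medium, so grow and assay separately. Zones on both suggest low production, while activity only in broth suggests poor diffusion or too small a dose, so follow it by microdilution.

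To raise production, try ISP2, starch casein and soy flour mannitol, each with and without sea salts, since marine agar offers little carbohydrate. Grow at 28 °C and extract agar and mycelium together at 4, 7 and 14 days, using ethyl acetate on one portion and methanol on another. If you repeat the cross-streaks, give the producer a week's head start. Swab the indicators evenly and compare each whole streak with a no-producer plate before calling it negative, since an indicator can occasionally grow beside a producer yet be inhibited farther out.

Should that fail, try coculture with Bacillus or select rifampicin or streptomycin resistant mutants, which can wake silent clusters. Before scaling up, compare LC-MS profiles of active and inactive extracts with your antiSMASH predictions, so you don't spend months purifying a known compound.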